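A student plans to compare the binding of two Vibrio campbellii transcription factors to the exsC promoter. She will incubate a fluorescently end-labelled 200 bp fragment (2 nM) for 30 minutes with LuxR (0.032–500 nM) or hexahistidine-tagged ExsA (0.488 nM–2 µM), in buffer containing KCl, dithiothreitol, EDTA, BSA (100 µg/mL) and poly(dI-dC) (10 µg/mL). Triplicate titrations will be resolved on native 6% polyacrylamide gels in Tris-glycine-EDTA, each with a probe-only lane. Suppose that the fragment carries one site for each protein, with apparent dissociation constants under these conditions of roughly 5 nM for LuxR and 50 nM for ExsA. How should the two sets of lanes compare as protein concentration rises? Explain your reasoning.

For one site, the fraction bound is free protein divided by the sum of free protein and the dissociation constant. Probe depletion could distort this, but half-binding of 2 nM probe consumes only 1 nM protein. The midpoints become about 6 nM and 51 nM, preserving the contrast.

Nonspecific binding could add complexes at high concentrations. However, poly(dI-dC) supplies roughly 15 µM base pairs against 0.4 µM from the probe, and its competition is already included in the apparent constants. Any smearing or additional shifts should be confined to the highest concentrations, well beyond the midpoints.

Both series should therefore show free probe giving way to one main slower band, with LuxR shifting it at roughly tenfold lower concentration. LuxR should give little shift below 1 nM, half near 6 nM, about 95% at 100 nM and essentially complete binding at 500 nM. ExsA should give little shift below 10 nM, half near 50 nM, about 90% at 500 nM and nearly complete binding at 2 µM. Probe-only lanes should show only the fast band. Affinity is read from the concentration at which the shift occurs, since its distance reflects the size, charge and shape of the complex.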